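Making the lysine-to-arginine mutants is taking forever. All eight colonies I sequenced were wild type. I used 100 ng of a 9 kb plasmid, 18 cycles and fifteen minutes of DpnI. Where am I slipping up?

My best bet is that parental plasmid is surviving the DpnI. You are using a lot of template with a short digest, and even a trace of intact plasmid transforms much better than your nicked product. Drop to 10 to 20 ng per 50 µl reaction, then add 10 to 20 units of DpnI, mix thoroughly and digest for two hours at 37°C. Move the reaction to a fresh tube first so that no template escapes on the walls. The plasmid must come from a dam-positive strain such as DH5α, since DpnI needs methylated DNA.

The amplification may also be failing, leaving only background to pick. Use a high-fidelity polymerase with enough extension time, about five minutes for Phusion or Q5 and at least nine for Pfu Turbo. Eighteen cycles is fine for complementary primers. If the yield is poor, try an annealing gradient and 3% DMSO.

To tell these apart, set up a parallel reaction without polymerase, then digest and transform both. Similar colony counts mean you are picking surviving template, while a nearly empty control and a well-populated reaction plate mean it is worth sequencing three or four colonies. Run 5 to 10 µl of each digest on a gel too, where a 9 kb band only in the complete reaction confirms amplification. If you have product but no colonies, use fresh cells with an efficiency of at least 10⁸ per µg.

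If it still fails, switch to back-to-back primers with the mutation in one of them. These amplify exponentially, which helps with a plasmid this large. Run 25 cycles on 1 to 10 ng, then treat with kinase, ligase and DpnI. Sequence the whole plasmid once you have a hit.

If you need several lysines changed in one construct, order a synthetic fragment carrying all the substitutions and insert it by Gibson assembly. That is usually quicker than successive rounds of mutagenesis.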